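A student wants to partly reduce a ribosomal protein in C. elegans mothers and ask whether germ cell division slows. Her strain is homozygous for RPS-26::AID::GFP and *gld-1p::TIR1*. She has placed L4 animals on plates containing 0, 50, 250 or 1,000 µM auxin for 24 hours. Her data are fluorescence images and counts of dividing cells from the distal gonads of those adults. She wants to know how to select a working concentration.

Start from what produces the signal. In a simple model, protein concentration C changes as

dC/dt = s − (k₀ + k)C,

where s is synthesis, k₀ is ordinary loss and dilution, and k is auxin-induced degradation. If s and k₀ stay constant, the steady level relative to untreated animals is k₀/(k₀ + k). More auxin raises k toward a ceiling, but only where TIR1 is present.

That condition matters when the protein is measured in hatchlings. There, *gld-1p* can give no reduction even at 1 mM, possibly because synthesis in late oogenesis replaces what was lost, although the cause is unsettled. Such experiments call for choosing *sun-1p*, also active in early embryos, before adjusting dose.

Here the measurements come from the mothers' distal gonads, where *gld-1p* is mainly active. The reduction does not have to persist through oogenesis and embryogenesis, so she can keep her strain and analyze an ordinary dose series.

1. Outline the same distal region in each animal, using images taken at identical, unsaturated settings.
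2. Subtract background from the summed fluorescence and divide by the outlined area to obtain F, a proxy for C.
3. Calculate the remaining fraction at each dose as R = mean F(treated)/mean F(untreated). Use untreated animals of the same strain so that any effect of the tag is shared.
4. Plot R against dose. This also establishes how well this particular protein is depleted in the tissue.
5. Select the lowest concentration that gives the desired partial reduction, adding intermediate doses if needed.
6. Compare the fraction of dividing germ cells at that dose with the untreated fraction, treating each animal as one observation, and repeat on independent days.

Because depleting a ribosomal protein can itself change synthesis, she should read the dose from the measured curve and use the model only as a guide.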